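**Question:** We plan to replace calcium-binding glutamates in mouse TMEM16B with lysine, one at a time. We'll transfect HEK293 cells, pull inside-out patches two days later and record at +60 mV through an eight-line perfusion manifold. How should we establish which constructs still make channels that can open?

**Best answer:** You are altering the very part through which you would normally ask for a response. Tests that all pass through one damaged step fail together, and their agreement looks like proof. In herpes simplex research, polymerase inhibitors and polymerase deletion all prevent a rise in host transfer RNA, falsely implying that it needs viral replication, possibly because each also depletes viral RNA.

Your common step is ion binding. Calcium, more calcium and the chemically similar strontium could all draw a blank, and you would discard working channels.

Choose the activator that the mutations affect least, however weak it is on wildtype. In TMEM16A that is cadmium, which is about 1,000-fold weaker than calcium yet opens mutants that 10 mM calcium or strontium cannot, without an introduced cysteine.

For TMEM16B this is only a lead, and cadmium blocks some channels. Screen chemically different ions on wildtype and your worst mutants, including 10 µM to 10 mM CdCl₂ without chelators. Take whichever shifts least, apply it after the calcium series, and check that its current washes out and is absent from untransfected patches.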